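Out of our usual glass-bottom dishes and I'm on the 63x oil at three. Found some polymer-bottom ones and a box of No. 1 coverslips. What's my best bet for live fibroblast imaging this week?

Use the polymer dishes, provided they're imaging dishes with a coverslip-thickness bottom (No. 1.5, about 0.18 mm). These work well at 63x oil. Ordinary culture plastic is about 1 mm thick, and you won't focus through it.

Before three, check the following:

- Confirm that your immersion oil is on the dish maker's compatible list, since some oils crack the polymer and medium can leak onto the objective.
- Check the surface. Tissue-culture-treated polymer is usually fine, but coat untreated dishes with fibronectin at about 10 µg/ml for 30 to 60 minutes.
- If the cells aren't plated yet, seed now on fibronectin. They need two to four hours to spread reasonably, and overnight is better.
- Try a spare dish for focus lock and background. Plastic lids spoil DIC, so use a glass lid if you need it.

If the dishes are too thick or the oil is incompatible, use the No. 1 coverslips, sterilised in ethanol, coated and held in a live-cell chamber. They're slightly thin at 0.13 to 0.16 mm, but usually fine for flat cells with oil. Adjust the correction collar if you have one.

Let the sample warm on the stage for 20 minutes to limit drift, and stick to one substrate for anything you'll compare quantitatively.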